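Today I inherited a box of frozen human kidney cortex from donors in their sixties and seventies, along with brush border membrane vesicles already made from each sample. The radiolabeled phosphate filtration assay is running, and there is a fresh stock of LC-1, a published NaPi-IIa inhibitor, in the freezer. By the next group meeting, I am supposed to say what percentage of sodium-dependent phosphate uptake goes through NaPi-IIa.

The natural first move is to add LC-1 and call whatever disappears NaPi-IIa. But LC-1 blocks all three SLC34 transporters, including NaPi-IIb and NaPi-IIc. Those two barely contribute in mouse kidney vesicles, but in human ones they would add roughly 20–40 percentage points to my answer. With donors this old, I could double it. I need selective BAY-767 to measure NaPi-IIa, with LC-1 alongside to divide the rest.

First I will titrate both in these vesicles from 1 nM to 100 µM. I expect the strongest block with 100 µM in the uptake solution, but that is also their solubility limit, so I must look for plateaus.

Then I will split each preparation among vehicle, BAY-767 and LC-1, in triplicate in both NaCl and KCl, with 1% DMSO everywhere. Ten seconds at 25°C and pH 7.4 should keep uptake linear. Subtracting each treatment's KCl value from its NaCl value gives V for vehicle, S for BAY-767 and P for LC-1.

- NaPi-IIa accounts for 100 × (V − S)/V percent.
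- NaPi-IIb/c accounts for 100 × (S − P)/V percent.
- Non-SLC34 transport accounts for 100 × P/V percent.

I will calculate these per donor, keeping sexes and age groups apart. I should find V ≥ S ≥ P within error, and neither compound should alter phosphate uptake in KCl or sodium-dependent leucine uptake.

If BAY-767 falls short of saturation, I will undercount NaPi-IIa and overcount NaPi-IIb/c, while cross-inhibition would do the opposite. Its selectivity evidence comes from expression systems, including an engineered NaPi-IIc. Incomplete LC-1 block would enlarge the non-SLC34 remainder.

My slide will leave NaPi-IIb and NaPi-IIc combined and will not label the remainder PiT-1 or PiT-2. It will describe vesicle uptake, since I am not measuring reabsorption in living people.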